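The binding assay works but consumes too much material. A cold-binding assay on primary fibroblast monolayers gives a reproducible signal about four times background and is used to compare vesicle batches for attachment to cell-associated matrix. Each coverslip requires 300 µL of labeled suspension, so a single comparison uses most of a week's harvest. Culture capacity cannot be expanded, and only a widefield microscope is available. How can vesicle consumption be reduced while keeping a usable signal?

Shrink the volume while keeping the vesicle concentration the same. I'd invert each coverslip onto a small drop, which cuts consumption about tenfold and should preserve most of the signal.

1. Lay Parafilm on a chilled metal block in a humidified, dark box.
2. Pipette 25 to 30 µL for a 12 or 13 mm coverslip, or about 50 µL for an 18 mm one.
3. Wick excess buffer from the coverslip's edge to avoid dilution, then lower it cells down without pressing.
4. Incubate for your usual time, then float it off with cold buffer so that the matrix doesn't tear. Wash and image as before, avoiding the edges.

First compare one batch in both formats, including a dye-only blank. If the signal falls, the drop is probably being depleted of vesicles, so try doubling its volume. If cells are damaged, support the coverslip on thin spacers.

If inversion proves awkward, grow the fibroblasts in removable silicone wells or 15-well angiogenesis slides, which take roughly 10 to 70 µL and suit widefield imaging. These are better for many replicates, but keep seeding density and culture time matched so that matrix deposition is comparable.

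Use low-binding tubes, and put some of the saved material into single-use reference aliquots to include in every comparison.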